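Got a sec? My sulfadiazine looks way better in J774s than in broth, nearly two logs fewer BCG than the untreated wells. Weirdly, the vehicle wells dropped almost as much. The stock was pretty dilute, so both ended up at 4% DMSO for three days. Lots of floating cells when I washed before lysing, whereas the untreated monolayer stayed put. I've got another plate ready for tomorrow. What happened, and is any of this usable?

The DMSO almost certainly killed or detached your J774s, and you washed their BCG away with them. Three days at 4% is well beyond what they tolerate. This run documents vehicle toxicity but can't tell you whether sulfadiazine works.

For tomorrow, keep DMSO at 0.5% or less, ideally 0.1%, matched across doses and vehicle wells. A 50 mg/mL stock gives 100 µg/mL at 0.2%. Water-soluble sodium sulfadiazine is another option. If that plate has already had 4% DMSO, reseed.

Include uninfected drug and vehicle wells for a viability assay, inspect the monolayers before washing, and plate the supernatant and washes to catch lost bacteria. Once vehicle and untreated counts agree, compare drug against vehicle, expecting a smaller effect since sulfadiazine is mainly bacteriostatic.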